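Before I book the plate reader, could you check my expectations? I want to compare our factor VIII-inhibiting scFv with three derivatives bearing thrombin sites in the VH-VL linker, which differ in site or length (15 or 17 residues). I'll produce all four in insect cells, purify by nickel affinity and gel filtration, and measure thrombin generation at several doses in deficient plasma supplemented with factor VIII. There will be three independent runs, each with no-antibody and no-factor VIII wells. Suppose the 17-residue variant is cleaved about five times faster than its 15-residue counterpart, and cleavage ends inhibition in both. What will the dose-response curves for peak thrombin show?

The parent should keep inhibiting throughout the run, whereas the derivatives will lose their hold as the first thrombin appears. Freed factor VIII then drives more thrombin production and more cleavage, so a faster-cleaved linker should release the brake earlier, while there is still time to build a good peak.

Could the new linkers change affinity enough to muddle that? They lie outside the binding loops, 15 and 17 residues are both long enough for normal VH-VL pairing, and gel filtration lets you exclude dimers. I'd expect similar starting affinities, with cleavage dominating the comparison.

So peak thrombin should fall with dose most strongly for the parent, heading towards the no-factor VIII level if it inhibits completely. The cleavable versions should give right-shifted, probably shallower curves, with the 17-residue variant staying closest to the no-antibody wells and its 15-residue counterpart lying between it and the parent. The third derivative should rank by its own cleavage rate. Expect the clearest separation at intermediate to high doses, though not necessarily a fivefold shift.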